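Count off the linker residues in the transcription factor Oct4, replace them with the same number from Oct6, and you can get a dead protein. Is the linker indispensable? Only partly, because your counting also brought in a residue from the neighbouring motif, which possibly upsets charge or spacing. We draw the borders of a part, and when we draw them wrongly, we charge that part with harm done next door.

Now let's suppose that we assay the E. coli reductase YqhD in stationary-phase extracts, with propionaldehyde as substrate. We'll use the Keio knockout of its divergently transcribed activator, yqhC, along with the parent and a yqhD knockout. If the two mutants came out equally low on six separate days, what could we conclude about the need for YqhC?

Notice that somebody drew borders here too, using the gene boundaries accepted when the library was built. Think of yqhC as our linker and yqhD as the motif beside it. As it happens, that deletion takes away the beginning of yqhD. You'd be tempted to announce complete dependence, but you would have compared two strains with broken yqhD genes.

So we could conclude nothing about regulation, and should report a combined disruption. Before you interpret a library knockout, find its construction primers' homology arms in the genome and see what lies between them. When that includes the target or its promoter, as here, remake the deletion within the regulator's coding sequence, sequence the junctions, and run the assay again.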